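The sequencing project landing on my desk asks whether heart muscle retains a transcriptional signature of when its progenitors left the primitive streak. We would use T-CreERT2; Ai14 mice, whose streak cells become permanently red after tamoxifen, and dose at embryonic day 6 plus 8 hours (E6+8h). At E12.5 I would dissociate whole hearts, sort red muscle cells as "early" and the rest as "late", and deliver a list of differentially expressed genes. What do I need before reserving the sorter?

Above all, I need the tubes to contain what their names say, and these wouldn't. In this line, E6+8h tamoxifen marks most atrial and outflow muscle, both late-derived, while missing about two thirds of the early-derived ventricular muscle. My "early" tube would be enriched for late descendants, and atrial genes could masquerade as a signature of early exit. More sequencing wouldn't repair that.

I should assign timing before collecting RNA. That means giving different mothers their tamoxifen at E6+8h, E6+21h, E7, E7+7h or E7+11h, keeping a vehicle litter, and measuring red muscle by region at E12.5. Regions that stop being labelled soonest come from the earliest leavers.

None of those times gives an exclusively early red population. E7+11h does give a late one, with no ventricular label, although I must allow for average atrial and outflow coverage of no more than a fifth.

I'll take early-derived muscle from dissected ventricles and late-derived muscle from the red cells of E7+11h hearts. Since chamber identity also differs between those samples, I'll present the gene list as a comparison of regions with different exit times.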